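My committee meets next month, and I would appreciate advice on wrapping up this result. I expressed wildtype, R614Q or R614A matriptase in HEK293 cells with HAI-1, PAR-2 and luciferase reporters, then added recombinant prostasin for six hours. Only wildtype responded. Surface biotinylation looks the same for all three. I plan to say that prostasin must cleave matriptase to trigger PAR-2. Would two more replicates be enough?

Please hold that claim and change how you deliver prostasin. R614Q gives a false negative with the soluble protein, but performs about like wildtype when active prostasin is anchored on the same cells. More replicates would reproduce the error, and biotinylation cannot detect it. R614A needs retesting too.

Start with coated 24-well plates at 250,000 cells per well. After 24 hours, give each well 100 ng of full-length wildtype prostasin plasmid, making sure that no tag or truncation disrupts its anchoring signal. The mix also needs 100 ng apiece of matriptase, HAI-1 and PAR-2, 50 ng of serum response element firefly reporter and 20 ng of Renilla. Use identical HAI-1 everywhere, as it suppresses spontaneous signaling and inhibits cleaved matriptase preferentially.

Lay out five matriptase conditions: wildtype, R614Q, R614A, catalytically dead S805A and none. Run each with active prostasin, inactive S238A prostasin and empty vector. Give fresh medium at 18 and 48 hours, leave the cells serum-free overnight, and read them without adding enzyme. Report firefly/Renilla relative to the no-matriptase wells in the same prostasin group.

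Look at R614Q first. It should rise alongside wildtype with active prostasin, while lone proteases and dead enzymes stay low. If it does not, troubleshoot before judging R614A.

The induction may be small, so back it up in fibroblasts expressing alkaline phosphatase-tagged PAR-2. Wash them 48 hours after transfection, harvest medium four hours later, and strip the leftover tag for 20 minutes in 10 nM trypsin. Express released over stripped activity relative to empty vector. Do not be alarmed if wildtype works without prostasin there, although R614Q should still depend on it.

If the mutants signal, tell your committee that cleavage is dispensable in this system. Present anchorage as the likely explanation, since dose and timing also changed and the precedent is a single mutant. Which protease actually cuts PAR-2 will remain open.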